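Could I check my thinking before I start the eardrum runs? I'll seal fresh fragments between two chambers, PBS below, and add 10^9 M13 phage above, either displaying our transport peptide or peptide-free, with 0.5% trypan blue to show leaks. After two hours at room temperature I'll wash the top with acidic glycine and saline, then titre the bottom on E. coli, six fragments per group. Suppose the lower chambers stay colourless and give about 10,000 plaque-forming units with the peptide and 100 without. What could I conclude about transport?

If this result misled me despite colourless lower chambers and a low control count, what would have gone wrong? I would look first at trypan blue, since no run lacks it. It is a sulfonated dye that binds proteins and can stress cells on prolonged exposure. But general tissue damage would admit both phages, and general loss of infectivity would lower both counts. To create a hundredfold difference, it would have to promote passage specifically of the peptide-bearing phage, which seems unlikely. A modest change in the absolute rate is more plausible and would leave the comparison standing.

Next I consider an invisible leak. Ten thousand phage is only one part in 100,000 of the input, and that proportion of dye could escape the eye. However, the peptide-free phage share the same seals and acid wash, and only about 100 get through. Leaks would have to fall consistently in the peptide group. I would worry if one or two fragments supplied the whole difference, but not if it held across the six.

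With inputs matched by plaque titre, I would conclude that the peptide increases passage of infective M13 across isolated eardrum about a hundredfold, delivering roughly 0.001% of the input in two hours. That supports peptide-dependent transport across intact tissue under these conditions, and I would go ahead as planned. Whether it is energy-dependent, or equally fast in a living ear, would take separate experiments.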